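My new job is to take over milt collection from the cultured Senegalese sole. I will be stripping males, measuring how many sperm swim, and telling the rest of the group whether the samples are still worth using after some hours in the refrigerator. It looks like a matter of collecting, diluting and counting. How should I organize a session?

I had been thinking of collecting and diluting as two steps, but they need to be a single movement. When milt from these fish spends a few minutes in a dry syringe before dilution, it starts out less motile and is more likely to show no movement after cold storage. Contact with undiluted urine is probably why. Being quick at the bench would still leave that gap.

So my preparation is to put 200 µl of modified Leibovitz into each 1 ml syringe. With the male anaesthetized, I will ease the milt towards the pore and take 50 µl directly into the liquid, accepting whatever urine comes with it. Everything then stays on ice or at 4°C.

To judge a sample, I will add 1 µl to 19 µl of seawater and discard it if little or nothing swims. Even good samples lose motility within six hours.

I will make loading the syringes the first task of every session, and ask the group to be ready to use the milt within about half an hour.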